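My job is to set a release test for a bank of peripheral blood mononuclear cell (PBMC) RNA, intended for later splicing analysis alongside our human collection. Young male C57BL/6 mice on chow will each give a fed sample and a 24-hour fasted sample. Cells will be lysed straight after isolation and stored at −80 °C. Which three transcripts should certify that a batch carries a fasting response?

Degradation is what everyone asks about with a bank, but prompt lysis and cold storage cover that.

The less obvious issue is that one acceptance rule would be convenient for two species. A pass mark assumes that good material behaves in a known way. Move it to an animal that responds differently, and it throws out good material while appearing to do its job.

For the human collection I'd require increases in the PPARα targets CPT1A, SLC25A20 and PLIN2. In mouse PBMCs at 24 hours, the first two may not clearly rise, and Plin2 can go down. I couldn't have reasoned that out, since the cause is unknown. With the human rule, I could discard properly fasted batches and repeat the animal work for nothing.

So the mouse certificate should rest on lower Srebf1, Insig1 and Scd1, reflecting repression of the SREBP-1 pathway. Not every lab sees the same pattern, and I'll test it on our first batch before making it binding. Fed blood will be drawn two hours after lights-on, since a partly fasted baseline could conceal the decrease, and fasted blood at the same hour about a week later. I'll confirm that fed expression is high enough to measure a fall, and record weight loss and β-hydroxybutyrate, expecting roughly 13% and 1 mM. A batch will pass when those records support the fast and all three genes have group fold changes below one, even with flat Cpt1a or reduced Plin2.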